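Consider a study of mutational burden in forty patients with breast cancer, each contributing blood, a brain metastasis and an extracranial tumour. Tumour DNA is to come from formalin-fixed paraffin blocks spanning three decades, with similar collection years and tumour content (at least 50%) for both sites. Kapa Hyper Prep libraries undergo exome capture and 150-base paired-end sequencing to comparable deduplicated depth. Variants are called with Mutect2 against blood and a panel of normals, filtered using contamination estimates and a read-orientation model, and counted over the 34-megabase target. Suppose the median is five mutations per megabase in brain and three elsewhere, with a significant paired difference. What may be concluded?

Two extra mutations per megabase over 34 megabases is about 68 extra calls, so I am looking for something that could add that many to brain samples, or hide that many in their partners, across much of the cohort.

My first thought is formalin. Fixation and long storage deaminate cytosine, heating during extraction can add damage, and shearing can oxidize guanine. Blood will not subtract these lesions, and a panel of normals catches mainly recurrent errors. However, such damage begins on one strand and generally produces the read-orientation bias that the filter models. Some calls will survive, along with occasional end-repair artefacts, especially from the oldest blocks. But both sites have similar collection years and the same library chemistry, so the residue should raise both counts. A consistent excess of 68 would need markedly different fixation of the brain specimens, and nothing here suggests that.

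I also wonder about lost sensitivity. Crosslinking and fragmentation reduce the molecules that survive ligation, cleanup and capture, and acid decalcification would worsen this for any bone specimen. Yet the extracranial samples would have to lose about 40% of the variants otherwise detected. Comparable deduplicated depth and similar tumour content of at least 50% make that unlikely, and also make the common denominator reasonable.

I would conclude that, in these patients, brain metastases carry a higher detectable exonic mutation burden than their paired extracranial tumours, with medians of five and three per megabase, and that the difference is most likely biological. The absolute values may include a little fixation noise. The comparison does not identify the cause, since further evolution, treatment exposure or a clonal bottleneck that makes rare variants detectable could each produce it without a higher mutation rate in the brain.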